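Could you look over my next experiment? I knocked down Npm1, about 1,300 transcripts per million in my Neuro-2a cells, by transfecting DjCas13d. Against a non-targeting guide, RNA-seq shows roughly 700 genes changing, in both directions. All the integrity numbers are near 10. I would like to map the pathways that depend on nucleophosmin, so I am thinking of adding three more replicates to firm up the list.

Put those libraries toward hfCas13d, using your existing targeting and control spacers. A transcript this abundant can activate enough DjCas13d to disrupt hundreds of bystander genes with rRNA still looking perfect. Your control leaves the enzyme inactive, so extra replicates would only reinforce any artifact.

Accept a few points less knockdown. If depletion is similar, distrust changes found only with DjCas13d, and confirm your main hits with siRNA.

Experience differs across labs, so check your existing reads too. Fewer Cas13d transcripts in the Npm1-targeted samples would suggest collateral cutting.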